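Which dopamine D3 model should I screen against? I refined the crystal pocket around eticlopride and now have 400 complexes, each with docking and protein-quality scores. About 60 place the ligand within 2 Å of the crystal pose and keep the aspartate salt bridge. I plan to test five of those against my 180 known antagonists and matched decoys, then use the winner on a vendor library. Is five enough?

Refinement molds each pocket around a pose, but screening uses the pocket empty. A flipped ligand, or one missing the salt bridge, can leave the best pocket for other antagonists, while near-native models can lose to the crystal. Five may do, but drop your filter.

Keep about 25 complexes by summed normalized scores. Encode their residue contacts as interaction fingerprints and cluster hierarchically, cutting near Jaccard distance 0.6. Benchmark every cluster's best scorer, singletons included, alongside the crystal. Evidence for this is limited, so confirm the winner on held-out antagonists.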